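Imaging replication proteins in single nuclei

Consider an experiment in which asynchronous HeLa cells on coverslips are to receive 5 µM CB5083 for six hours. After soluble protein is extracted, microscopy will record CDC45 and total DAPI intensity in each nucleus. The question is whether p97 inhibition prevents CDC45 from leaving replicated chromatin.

The customary control compares DAPI distributions, but these look normal even though the drug suppresses synthesis and greatly prolongs S phase. Stalled forks probably account for some of the brighter CDC45 staining.

Measure movement on parallel coverslips. Apply 10 µM EdU for 30 minutes, wash, and only then add inhibitor or vehicle. Fix at zero, six and around eight hours. Score undivided labeled nuclei as (mean DAPI − G1 peak)/(G2 peak − G1 peak). Compare the increases, and interpret CDC45 in light of the treated cells' shortfall.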